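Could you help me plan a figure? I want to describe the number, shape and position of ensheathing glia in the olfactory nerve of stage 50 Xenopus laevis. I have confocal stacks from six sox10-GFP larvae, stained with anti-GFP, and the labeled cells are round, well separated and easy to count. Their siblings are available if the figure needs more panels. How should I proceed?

Build the figure around a vimentin stain of the siblings. In this nerve, sox10-GFP shows only a few round, mostly superficial cells of unknown identity, even after enhancement. Your stacks would therefore misrepresent the number, shape and position of the glia.

Electroporate fluorescent dextran into the nose to label axons. About three days later, fix for one hour and cut 300 µm horizontal slices. Incubate in vimentin antibody at 1:250 for two nights at 4°C, and add a nuclear stain.

Image the full nerve thickness and reslice at anterior, middle and posterior levels. Confirm that stained processes surround axon bundles, then count the associated nuclei. Expect roughly 300 fusiform, bipolar cells per nerve, spread through all depths. Call them putative ensheathing cells, since fibroblasts may also stain.

Present the round cells separately as "sox10-GFP-positive cells," with an overview, close-ups and cross-sections. That sparse pattern is unquantified and comes from one line, and other labs' results are mixed, so count both labels in your own pilot stacks first.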